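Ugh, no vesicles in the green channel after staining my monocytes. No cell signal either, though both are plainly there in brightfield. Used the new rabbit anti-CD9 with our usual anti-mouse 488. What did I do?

Your secondary doesn't match: anti-mouse won't detect a rabbit primary. Use anti-rabbit 488.

You can probably rescue this sample. If it's mounted, soak the coverslip off gently in PBS. Wash, reblock, add anti-rabbit 488 at about 1:500 for an hour at room temperature in the dark, then wash three times. Include an Fc block and a secondary-only control, since monocytes bind antibodies through Fc receptors. If you have no anti-rabbit, a mouse anti-CD9 will work with your usual secondary.

If it's still blank, check the channel with a known green slide, then confirm the primary suits your species and fixation, and titrate it. Skip Triton if the epitope is extracellular, as it can strip both CD9 and vesicles.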